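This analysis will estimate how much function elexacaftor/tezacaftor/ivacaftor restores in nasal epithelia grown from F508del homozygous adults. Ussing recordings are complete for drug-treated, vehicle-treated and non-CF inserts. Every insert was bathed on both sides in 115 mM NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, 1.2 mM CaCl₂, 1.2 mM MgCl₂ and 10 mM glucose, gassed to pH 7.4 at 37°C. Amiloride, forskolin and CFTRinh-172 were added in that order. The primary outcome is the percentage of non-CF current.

We will calculate each donor's rescue as 100 × I(treated)/I(non-CF), where I is the CFTRinh-172-sensitive current, and use that value without adjustment. This ratio understates rescue when the recording solution lacks phosphate, or lacks the apical sodium that phosphate needs to act, because corrected F508del current then falls while wild-type current holds. These baths contained about 3.6 mM phosphate and ample sodium on both sides. The concern therefore does not apply, and the standard analysis can proceed with no additional recordings.

1. We will screen traces using the laboratory's existing criteria for resistance and baseline stability, with treatment labels hidden. Every exclusion will be listed with its reason.

2. For each insert, we will subtract the plateau after CFTRinh-172 from the plateau just before it and express the difference per square centimeter. The forskolin increment will be a secondary outcome, because triple-treated cells carry substantial CFTR current before stimulation.

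3. We will average replicate inserts within each donor and treatment. The donor will be the unit of analysis, since inserts from one person are not independent.

4. The denominator will be the mean of the non-CF donor means. Vehicle currents will be divided by the same reference and displayed beside the treated values, so that residual function is visible.

5. We will estimate the drug effect from the paired differences between treated and vehicle currents. Confidence intervals for the percentages will come from resampling donors in both groups, which carries through the uncertainty in the reference.

6. We will plot every donor individually. A low value from a technically sound recording will be read as low rescue under these assay conditions and retained.

7. The report will give the full bath composition, treatment duration and order of additions, so that readers can judge comparability with other work. Conclusions will concern function in cultured epithelia and will not be presented as predictions of clinical benefit.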